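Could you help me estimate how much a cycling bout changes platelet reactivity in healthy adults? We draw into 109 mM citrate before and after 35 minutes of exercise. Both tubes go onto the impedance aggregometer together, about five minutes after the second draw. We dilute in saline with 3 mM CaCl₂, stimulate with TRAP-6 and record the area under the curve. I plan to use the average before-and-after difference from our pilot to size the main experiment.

Taking that difference at face value could make exercise look inhibitory, or hide a real increase, and give you the wrong sample size. Your baseline blood has rested about 40 minutes, while your second tube is fresh. With calcium diluent, freshness alone can lower the TRAP response by roughly 30%.

1. Repeat the pilot with the same delay after every draw. Preferably, test each tube at 30 minutes in 154 mM NaCl with 3 mM CaCl₂.
2. If you need immediate readings, test each tube at five minutes in plain 154 mM NaCl. That response is already full and appears to exceed the early calcium response.
3. Calculate after minus before for each person. Plan the sample size from the standard deviation of those differences and the smallest effect that matters.

Do not rescue the old values with a correction factor, because the evidence is limited and may not hold after exercise. Check by running split samples from several participants in both diluents at five and 30 minutes, then examining the mean paired differences with confidence intervals.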